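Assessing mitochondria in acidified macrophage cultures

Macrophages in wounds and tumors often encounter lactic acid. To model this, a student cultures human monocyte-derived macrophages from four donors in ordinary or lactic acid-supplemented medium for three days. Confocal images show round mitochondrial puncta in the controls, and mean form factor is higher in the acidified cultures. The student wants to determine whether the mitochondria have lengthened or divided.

Measure size before interpreting shape. Form factor, perimeter²/(4π × area), has its minimum of 1 in a circle. Round mitochondria can therefore gain form factor by budding during fission as well as by lengthening, and reading the increase as fusion may reverse the truth.

Fix parallel cultures on the imaging day for transmission electron microscopy. Measure the longest span of roughly 100–150 mitochondrial profiles per condition, and compare distributions and donor averages. A shift toward smaller profiles supports fragmentation even when form factor rises. A shift toward longer profiles, accompanied by continuous tubules, supports elongation.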